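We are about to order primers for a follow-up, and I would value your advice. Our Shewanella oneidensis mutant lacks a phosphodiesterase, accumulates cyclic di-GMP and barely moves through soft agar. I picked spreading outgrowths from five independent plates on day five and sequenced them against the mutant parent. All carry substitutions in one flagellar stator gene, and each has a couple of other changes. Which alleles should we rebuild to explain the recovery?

Choose the alleles after finding out what your plates select in wild type. A stator change might help any cell travel through agar, in which case it could recur without correcting the signaling defect.

Inoculate several independent wild-type colonies under your original conditions. On day five, purify cells from each edge, however normal it looks. Sequence at least two isolates and their unselected parent, and list the new mutations, including large deletions. Any new change in the same stator gene makes assay adaptation the likely reading. If you find none, check that gene in the other isolates, since two controls can easily miss it.

Then arrange the changes unique to your mutant's descendants by operon and pathway. With excess cyclic di-GMP, I would look for damage to diguanylate cyclases or their activators. Each outgrowth could have lost a different one.

Rebuild the best such candidate and a stator allele in the original mutant, alone and combined, and move the stator allele into wild type. Measure cyclic di-GMP and early spreading. Sequence comparisons alone cannot rule out a contribution from the stator.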